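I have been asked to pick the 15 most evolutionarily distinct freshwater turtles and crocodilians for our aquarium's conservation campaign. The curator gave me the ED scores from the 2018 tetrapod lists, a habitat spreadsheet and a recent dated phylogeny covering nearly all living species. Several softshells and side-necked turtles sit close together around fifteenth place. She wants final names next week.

Before trusting that order, I need to know which species were actually in the source tree. The others received scores from a hybrid imputation method. It can be nearly unbiased on average, yet many of its turtle values look too high. Discounting everything would be wrong too, since the tree-derived scores seem to hold up.

I will mark the imputed rows, including low ones, and then estimate the missing species' positions. That means fixing the recent molecular topology, restricting each unsampled species to its genus or family, and sampling complete dated trees. Sea turtles and tortoises must stay in for now, because removing relatives changes ED.

On each tree, I divide every branch length by its number of descendant species and sum along each root-to-tip path. Then I take medians, apply the freshwater filter and count how often each candidate reaches the top 15.

The evidence for turtle inflation is thin, and assessments of the hybrid disagree. I will check it through median log(old/new), separately for imputed and tree-derived species and by family, since some families could be underrated.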